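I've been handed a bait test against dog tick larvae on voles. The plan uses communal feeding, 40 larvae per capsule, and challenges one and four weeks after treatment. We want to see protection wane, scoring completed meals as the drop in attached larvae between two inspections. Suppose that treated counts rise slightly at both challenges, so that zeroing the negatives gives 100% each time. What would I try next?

A negative number of meals would tell me that my pool has an inlet. Once things can both join and leave, its size no longer tells me either rate. I remember that fly cells can accumulate normal amounts of dye under a drug that slows uptake, because it slows release as well.

My inlet would be larvae attaching late or becoming large enough to notice. With dead ones staying put, only a few additions would mask the successful feeders. That exaggerates efficacy on mice. It's only a suspicion for this tick on voles, but simply adding later challenges could leave me recommending too long a gap between baitings.

I won't quote that 100%, however qualified. I'll repeat the challenges with ten treated and ten control voles each, caged singly over moats, and collect twice daily until no live larvae are feeding. Every control should yield replete larvae. Any from a treated vole with rising counts would expose the subtraction. Efficacy will be the percentage reduction in replete larvae per vole, recalculated after molting. I'll also set each vole's yield beside its plasma drug level, to see whether one underdosed animal explains all the survivors.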